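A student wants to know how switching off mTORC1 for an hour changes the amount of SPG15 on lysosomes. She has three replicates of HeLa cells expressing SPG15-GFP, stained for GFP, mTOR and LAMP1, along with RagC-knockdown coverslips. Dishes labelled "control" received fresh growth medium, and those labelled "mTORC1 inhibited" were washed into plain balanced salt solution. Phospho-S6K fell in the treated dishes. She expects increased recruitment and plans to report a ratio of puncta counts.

The treated dishes received only salt solution, so mTORC1 was switched off by starvation. Had she added Torin1 or rapamycin to growth medium, the kinase would be trapped on lysosomes, possibly excluding SPG15, and puncta should fall below control. No such drug is present, and her expectation stands.

The analysis follows from how the images arise.

1. Removing nutrients shifts the Rags out of their fed nucleotide state. mTORC1 leaves the lysosome, and AP-5/SPG11/SPG15 accumulates there. Her existing mTOR channel should therefore look diffuse in treated cells.
2. A lysosome appears as a punctum when its bound SPG15 stands out from the cytosolic pool. Recruitment lifts more lysosomes over that limit without requiring more protein in the cell. She should therefore count GFP puncta on LAMP1 structures, since whole-cell brightness does not measure recruitment.
3. The count depends on where the limit is drawn, so she must use the same acquisition settings and threshold throughout. The RagC-knockdown coverslips show what count remains when recruitment is largely absent.
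4. A cell without puncta is a real observation of low recruitment. Dropping such cells would inflate the dim control most and shrink the apparent response. The mean for each condition is thus the total number of puncta divided by all cells scored.
5. Staining strength varies between sessions, so each replicate needs its own reference. This gives R = mean puncta per starved cell / mean puncta per control cell, calculated within each replicate.
6. The replicates are the independent units, so she reports the three values of R with their average and spread.

She should expect R to exceed one, and can read that in the ordinary way, as increased lysosomal recruitment of SPG15 during starvation.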